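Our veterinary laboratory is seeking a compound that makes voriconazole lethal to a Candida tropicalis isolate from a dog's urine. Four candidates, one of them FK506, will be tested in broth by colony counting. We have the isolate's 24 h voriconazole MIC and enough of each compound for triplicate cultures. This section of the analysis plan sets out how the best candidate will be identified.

Picking the steepest first-day decline could select a mixture whose survivors later refill the culture. Calcineurin inhibitors such as FK506 can behave this way with fluconazole in C. albicans. Whether that carries over to this species and azole is uncertain, so we will measure the late outcome directly.

The primary endpoint will be the starting log₁₀ CFU/ml minus the value at 72 h, with a drop of at least three considered fungicidal. Cultures, including untreated and single-drug controls, will begin near 10⁵ CFU/ml and be sampled at the outset and daily, however clear they look. Washed cells will go onto drug-free agar as serial dilutions and as 100 µl undiluted. Candidates finishing below 10 CFU/ml will share a rank. If moving counts could still change the order, sampling will continue.

First-day killing and the rebound from each culture's minimum will be secondary outcomes.

We will also read the voriconazole-only MIC at both 24 and 72 h. An increase exceeding twofold indicates tolerance. Without it, this comparison may reveal little about the candidates.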